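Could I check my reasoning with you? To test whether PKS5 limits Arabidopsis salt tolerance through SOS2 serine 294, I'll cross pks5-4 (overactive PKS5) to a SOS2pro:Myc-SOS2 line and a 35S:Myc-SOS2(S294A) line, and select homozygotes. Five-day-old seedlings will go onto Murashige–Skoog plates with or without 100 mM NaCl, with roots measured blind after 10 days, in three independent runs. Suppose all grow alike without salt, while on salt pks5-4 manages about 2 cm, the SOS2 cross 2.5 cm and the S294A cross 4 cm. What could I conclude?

The hypothesis predicts that overactive PKS5 will inhibit wild-type SOS2 but spare S294A, so the mutant should rescue better. The decisive comparison is therefore 4 cm against 2.5 cm, and it isolates serine 294 only if both crosses make similar amounts of SOS2 in the same cells.

Here the promoter changes along with the residue. Wild-type SOS2 is driven by its native promoter, whereas S294A is driven by the strong, broadly active 35S promoter. A severalfold difference in protein is plausible, as is a different distribution within the root. Selecting homozygotes does not equalize either.

Could that account for 1.5 cm? SOS2 needs activation by its calcium-sensing partners, so extra protein need not improve tolerance in a normal plant. In pks5-4, however, active SOS2 is supposedly the limiting factor. A larger pool could leave more uninhibited kinase even if the mutation did nothing, and the small gain from native-promoter SOS2, from 2 to 2.5 cm, itself suggests that dosage matters. Equal growth without salt does not help, because the pathway is little needed there.

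The supportable conclusion is that the 35S:Myc-SOS2(S294A) transgene improves pks5-4 root growth on salt more than the native-promoter wild-type transgene does. This fits the hypothesis, but cannot distinguish escape from phosphorylation from simple overexpression. The remedy is to compare wild-type and S294A SOS2 under the same promoter, preferably the native one, using several independent lines matched for root protein by anti-Myc immunoblot. Including the same transgenes in a normal PKS5 background, alongside untransformed wild type, would show whether S294A is simply more active in general. Better rescue at matched protein levels, with S294A removing much of the pks5-4 penalty, would support PKS5 acting through serine 294.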